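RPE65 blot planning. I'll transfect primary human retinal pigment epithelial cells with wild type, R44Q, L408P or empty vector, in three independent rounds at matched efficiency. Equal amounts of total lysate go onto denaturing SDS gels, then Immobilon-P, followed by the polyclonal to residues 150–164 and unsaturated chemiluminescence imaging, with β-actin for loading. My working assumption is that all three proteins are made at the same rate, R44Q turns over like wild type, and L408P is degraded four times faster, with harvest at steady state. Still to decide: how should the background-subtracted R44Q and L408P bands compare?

The R44Q band should be about four times as intense as the L408P band. After normalising to β-actin and setting wild type to 1, expect R44Q near 1 and L408P near 0.25. Any endogenous RPE65 signal in the empty-vector lane counts as background to subtract.

At steady state, abundance equals the synthesis rate divided by the degradation rate constant. Synthesis is the same for all three, so unchanged turnover leaves R44Q at the wild-type level, while fourfold faster degradation leaves a quarter as much L408P.

Could either substitution weaken antibody binding and distort that ratio? It would have to alter the 150–164 epitope or its accessibility. Residue 44 is over 100 residues away and residue 408 over 240, and SDS denaturation removes the folding through which a distant change might act. All three proteins present the same linear epitope and should give the same signal per molecule. With matched transfection, equal loading and unsaturated imaging, the three rounds should scatter around an R44Q:L408P ratio of 4:1.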